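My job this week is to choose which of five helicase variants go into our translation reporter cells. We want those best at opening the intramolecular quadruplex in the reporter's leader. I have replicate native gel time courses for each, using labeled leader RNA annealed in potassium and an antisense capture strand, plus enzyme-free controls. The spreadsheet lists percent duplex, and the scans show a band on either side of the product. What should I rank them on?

I should rank them on loss of the intramolecular band. The upper band may be intermolecular quadruplex, which gives identical duplex, so a variant could top the spreadsheet without opening the fold we care about.

After assigning bands with markers and lithium-annealed RNA, I'll express every species as a share of its entire lane. From the intramolecular share m, I'll calculate 1 − m(t)/m(0) at one common time and compare replicates against the controls. Too little is known to predict each variant's preference. If m holds steady for all five, these gels justify no shortlist.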